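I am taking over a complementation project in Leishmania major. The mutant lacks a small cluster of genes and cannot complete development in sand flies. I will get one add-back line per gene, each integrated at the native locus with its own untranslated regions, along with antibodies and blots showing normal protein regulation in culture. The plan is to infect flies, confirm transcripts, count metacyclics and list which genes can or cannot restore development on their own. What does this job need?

The "cannot" half of my list needs the most care. To put a gene there, I must know that its protein was present in the fly. The blots describe culture, and the fly assay measures only RNA. In L. major, a native-locus add-back can pass both tests and still show no detectable protein in the gut, which is reason enough to check these lines.

I will add a line carrying the intact locus in one piece, since a cluster reassembled from separate constructs can fail to rescue. Then I will stain midgut smears from that line, wild type, the deletion and each single-gene line together, recording cell stages.

If the controls misbehave, I repair the assay. If the stage that normally makes the protein is plentiful but unstained, I try another construct first. If both protein and stage are missing, I write "unresolved", as the missing protein could be either the cause or the result of the stall. A gene goes under "insufficient alone" only when its protein looks normal in gut-derived cells and it still fails where the intact locus succeeds.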